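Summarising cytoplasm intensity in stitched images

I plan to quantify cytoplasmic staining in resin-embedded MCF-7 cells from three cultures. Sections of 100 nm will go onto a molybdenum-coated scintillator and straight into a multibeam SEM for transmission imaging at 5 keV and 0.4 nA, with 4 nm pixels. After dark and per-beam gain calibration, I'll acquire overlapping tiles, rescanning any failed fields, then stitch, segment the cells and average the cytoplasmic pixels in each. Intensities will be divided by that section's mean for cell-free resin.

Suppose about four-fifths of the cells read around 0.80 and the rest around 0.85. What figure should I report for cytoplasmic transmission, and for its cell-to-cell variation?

Transmission depends on mass thickness, and resin loses mass under irradiation. At 0.4 nA, each microsecond of dwell delivers roughly 150 electrons/nm², enough to thin an unstabilised section. Overlaps and rescanned fields can therefore read brighter, whereas carbon deposition would darken them. Neither gain calibration nor a section-wide resin mean corrects such local changes.

Don't yet report the pooled 0.81 with its SD of 0.02. Map the 0.85 cells against exposure history. If they coincide with repeated scanning, and nearby bare resin is also brighter, report about 0.80, recalculating the SD from singly exposed cytoplasm in each culture. If the split persists in singly exposed areas, report both groups.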